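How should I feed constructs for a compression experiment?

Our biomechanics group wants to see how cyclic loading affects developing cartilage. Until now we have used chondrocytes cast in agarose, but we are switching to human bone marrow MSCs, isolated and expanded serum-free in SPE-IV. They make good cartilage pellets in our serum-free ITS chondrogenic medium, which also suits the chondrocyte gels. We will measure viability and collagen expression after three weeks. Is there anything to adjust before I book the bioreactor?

Marrow MSCs expanded without serum can die in agarose in the very medium that differentiates them as pellets. Chondrocytes tolerate those gels, so neither of your successes predicts survival, and you could end up blaming compression for deaths caused by the medium.

Keep 5% SPE-IV in every feed, for loaded and unloaded constructs alike. It preserves viability while allowing chondrogenesis. Add it to high-glucose DMEM containing 1% ITS, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3. Feed daily for three days, then every two to four days through day 21. Nobody knows which ingredient protects the cells, so don't count on albumin-containing ITS+ instead.

The evidence comes from one laboratory at one dose, so run an unloaded pilot first. Grow gels with and without SPE-IV, and compare live/dead staining around day 10. Stain them undigested, because releasing the cells may itself kill some. At day 21, confirm differentiation by staining for intracellular procollagen IIB, since collagen may not have reached the matrix yet.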